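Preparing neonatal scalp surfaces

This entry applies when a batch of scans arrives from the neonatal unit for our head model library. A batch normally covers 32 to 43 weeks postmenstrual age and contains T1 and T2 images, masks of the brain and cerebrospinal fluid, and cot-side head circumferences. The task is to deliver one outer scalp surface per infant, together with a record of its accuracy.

Use automatic T1 thresholding by default, with T1-only FSL Betsurf as the comparator. Leave T2 out, because adding it to Betsurf can bring nearly twice the mean error and an even steeper rise in the 95th percentile. Our oldest infants are not exempt.

1. Reject images with missing scalp or an outline deformed by swelling or motion, since the normal boundary cannot be read from them. Allow for losing as many as half to cropping.
2. Score candidate thresholds by w0 × w1 × (m0 − m1)² and take the highest. Each w is the fraction of voxels on one side, and each m is that side's mean intensity. This separates head from background, usually as well as T1-only Betsurf on average and with much milder worst errors.
3. Fill the mask in all three planes so that dark internal tissue leaves no holes, then extract a one-voxel shell. Remove the brain and fluid mask from the filled volume to leave skull and scalp together.
4. Trace around three infants in each of four age groups to provide a reference. Have colleagues retrace two, because their disagreement sets the error floor.
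5. Calculate nearest-boundary distances in both directions, as one direction can overlook missing or spurious patches. Record the mean, 95th percentile and maximum per infant, and graph them by age to reveal trends.
6. Decide between methods with comparable means on their tail errors, because an average below one voxel can conceal a centimetre-sized miss. T2 must show a measurable gain here before it is included.
7. Check model circumferences against the cot-side values for both correlation and offset, since consistently oversized heads can still correlate well.

Repeat the validation for any new scanner. This default rests on little data, and tracing on T1 may favour T1 methods. It does not extend to older subjects, the inner skull or separating skull from scalp, where T2 may be useful.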